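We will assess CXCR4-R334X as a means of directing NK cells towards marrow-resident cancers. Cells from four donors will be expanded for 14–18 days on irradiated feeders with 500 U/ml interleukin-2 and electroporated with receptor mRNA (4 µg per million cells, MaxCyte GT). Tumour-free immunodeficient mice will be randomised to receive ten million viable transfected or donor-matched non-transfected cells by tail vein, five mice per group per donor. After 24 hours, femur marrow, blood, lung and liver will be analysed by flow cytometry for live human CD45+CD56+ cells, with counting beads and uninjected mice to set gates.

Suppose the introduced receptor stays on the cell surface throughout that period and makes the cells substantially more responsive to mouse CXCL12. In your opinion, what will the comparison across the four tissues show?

I expect more transfected than control NK cells in femur marrow, probably with fewer in blood. Lung and liver should show similar or somewhat lower counts, although these are the less certain predictions.

Marrow stroma produces abundant CXCL12 without any tumour being present. R334X truncates the receptor tail that normally mediates desensitisation and internalisation, so signalling is prolonged, favouring both entry into marrow and retention there. Expanded NK cells tend to carry little CXCR4, leaving room for improvement, and 24 hours is enough for redistribution after initial lodging in the lung. Liver also expresses CXCL12 and will probably remain a major destination in both groups. Because marrow takes only a minority of the dose, a clear gain there need not visibly deplete other organs.

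The controls are not electroporated, but electroporation stress would more plausibly reduce recovery than create selective marrow enrichment, and doses are matched for viable cells. With bead-based counts and twenty mice per group across four donors, the design should reveal a preferential shift towards marrow.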